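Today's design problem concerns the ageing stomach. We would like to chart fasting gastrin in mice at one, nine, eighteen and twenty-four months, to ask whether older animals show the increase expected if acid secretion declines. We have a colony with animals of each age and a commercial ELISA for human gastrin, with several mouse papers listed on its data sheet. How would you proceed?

The usual approach is to accept those papers as validation, run the samples and call a level curve stable gastrin. The flaw is that being used on mice doesn't establish that a kit works on them. One human gastrin ELISA with just such a history reportedly gives no distinction between high-gastrin mice and their controls. We don't know how many kits share that problem, so we test ours.

The essential move is to put a known biological difference into the same run. Take about four Kcnq1 knockouts, which cannot make stomach acid and have high fasting gastrin, and four controls of matching age. Adding gastrin from a vial won't replace them, because we need to detect what the mouse itself secretes.

Next, collect from these animals and your ageing cohorts in the same way. One serviceable routine is an overnight fast, blood straight onto ice, cold separation and immediate freezing at minus eighty. Put spare aliquots away. Then dilute one knockout serum by half, and by half again, until you reach the normal range, and assay that series with everything else.

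Now ask two questions. Are the knockouts above their controls by roughly the expected amount? Can you tell each dilution from the next? If either answer is no, your level curve carries no information. Take the spares to an assay validated in mice. A radioimmunoassay is an option if you have isotope facilities, and at least one does detect the Kcnq1 rise. If your second assay also fails, go back over the handling, the fasting and the reference animals.

Remember that a null can be real. Mice lacking carbonic anhydrase IX show no rise at one month even by radioimmunoassay, although by about nine months their fasting gastrin is nearly twice normal. So if both answers are yes, keep the kit and plot your lifespan curve, level or not.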